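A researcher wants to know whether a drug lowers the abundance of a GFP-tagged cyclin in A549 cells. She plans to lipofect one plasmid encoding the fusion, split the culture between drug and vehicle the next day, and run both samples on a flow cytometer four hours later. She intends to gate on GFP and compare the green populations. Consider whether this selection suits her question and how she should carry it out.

Question 1. When can a single fluorescent marker give a misleading count of the cells of interest?

It can mislead when those cells must express several separate plasmids. With three premixed plasmids routinely lipofected into A549 cells, only about half of expressing cells visibly express the whole set. A marker then needs a multicolor pilot to show how well it predicts the others.

Question 2. Does this researcher need such a pilot?

She does not. She uses one plasmid, and the fluorescence comes from the very protein she is studying. No second construct has to be expressed, so additional colors would have nothing to verify.

Question 3. How should she select and compare the cells?

She should identify live single cells and set the GFP boundary with mock-transfected cells. With identical instrument settings for drug and vehicle, she should record both median GFP intensity and the percentage positive, since loss of the fusion can move cells below the boundary. She should repeat this across independent transfections and proceed with her single GFP gate.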